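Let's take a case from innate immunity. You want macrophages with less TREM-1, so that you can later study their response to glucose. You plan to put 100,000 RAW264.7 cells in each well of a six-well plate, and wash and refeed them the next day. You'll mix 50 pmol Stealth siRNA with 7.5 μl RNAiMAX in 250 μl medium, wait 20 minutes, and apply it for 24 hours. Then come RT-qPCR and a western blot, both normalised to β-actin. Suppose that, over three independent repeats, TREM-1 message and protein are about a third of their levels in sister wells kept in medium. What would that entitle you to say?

Your comparison wells receive neither lipid nor RNA, so the main question is whether transfection itself could lower TREM-1. Macrophages can respond to both, but innate stimulation generally raises TREM-1, which would tend to hide a knockdown. Stealth chemistry is also designed to limit that sensing, and your dose is an ordinary one, roughly 20–25 nM in a typical 2–2.5 ml well. A nonspecific effect would have to remove most of both message and protein, against the expected direction, which is unlikely.

Toxicity or a shift in β-actin is similarly unconvincing. Normalisation largely accounts for simple cell loss, and actin would have to roughly triple per cell in both assays to create this result alone.

You could therefore say that the siRNA treatment reproducibly lowered TREM-1 message and protein by about two thirds relative to untreated cells at the time of harvest, most likely through the intended silencing. You would have the partly depleted macrophages you wanted. For the glucose work, include a non-targeting Stealth duplex with the same lipid dose and confirm that the knockdown lasts through the exposure, because attributing an altered inflammatory response to TREM-1 is a further claim.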